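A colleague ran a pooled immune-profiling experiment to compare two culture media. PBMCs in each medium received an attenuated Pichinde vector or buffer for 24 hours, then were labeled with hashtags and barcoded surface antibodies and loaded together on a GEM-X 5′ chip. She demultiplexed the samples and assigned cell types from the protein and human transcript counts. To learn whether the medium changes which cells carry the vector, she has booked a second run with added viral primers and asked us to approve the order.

Review: Adding primers is the customary response to RNA without poly(A) tails, but it overlooks that oligo-dT already captures Pichinde RNA, typically in around a third of monocytes at a multiplicity of one. Hashtags and antibodies leave that priming unchanged.

She should realign her gene expression reads with NP, GP, L, Z and the transgene annotated as extra genes. She can then compare media by the fraction of each cell type with any vector count, using buffer-treated cells and empty droplets to judge background. Order primers only if signal stays poor despite independent evidence of infection.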